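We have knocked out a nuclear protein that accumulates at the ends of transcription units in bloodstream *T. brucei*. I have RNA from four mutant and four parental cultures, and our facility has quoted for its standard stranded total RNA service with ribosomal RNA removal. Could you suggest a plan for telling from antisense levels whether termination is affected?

A flat profile from that service could make you wrongly declare termination normal. Ribosomal depletion reveals broad increases, as after H4v loss, but misses local peaks like those after base J loss, probably because it retains 10–100 times more baseline antisense. Poly(A) selection has the opposite blind spot. Have all eight samples prepared both ways, keeping strand information. Within each preparation, divide mutant by parental antisense, using reads per million mapped. Look for peaks at unit ends and rises throughout units, and state which RNA fraction supports each conclusion.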